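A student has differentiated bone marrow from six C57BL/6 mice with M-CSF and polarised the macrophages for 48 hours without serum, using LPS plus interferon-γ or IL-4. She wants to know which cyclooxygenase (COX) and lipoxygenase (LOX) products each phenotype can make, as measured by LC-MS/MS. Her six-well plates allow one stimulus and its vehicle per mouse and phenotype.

**1. Which stimulus should she choose?**

She should choose sterile-filtered *Staphylococcus aureus*-conditioned medium. The customary ionophore A23187 (2.5 µM, 15 minutes) can give substantially less COX and 5-, 12- and 15-LOX product in these cells, so she could underestimate their capacity and miss minor mediators.

**2. How does she apply it?**

She replaces each well's medium with 1.5 mL PBS containing 1 mM calcium chloride, adds 15 µL conditioned medium (1% v/v) from a single batch, and incubates for 3 hours at 37 °C. Vehicle wells receive 1% uninoculated broth. Supernatants go into 3 mL ice-cold methanol with deuterated standards and stay at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.

**3. How will she know it worked?**

Evidence is limited and laboratories report mixed results, so she must confirm induction by dividing protein-normalised stimulated amounts by vehicle amounts for each product class. She also checks viability and a cell-free stimulus blank. Weak induction or cell loss calls for titrating dose and duration.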